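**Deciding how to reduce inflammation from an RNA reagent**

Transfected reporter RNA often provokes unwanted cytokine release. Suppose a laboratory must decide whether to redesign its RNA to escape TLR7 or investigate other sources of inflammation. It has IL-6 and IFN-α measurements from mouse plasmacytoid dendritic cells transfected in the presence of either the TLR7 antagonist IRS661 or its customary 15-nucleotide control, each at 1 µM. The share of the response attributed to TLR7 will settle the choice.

That share is only as reliable as its denominator. The customary control can provoke both cytokines unaided and add to agonist-driven IL-6. Cytokine caused by the control is then credited to TLR7 recognition of the RNA, which may prompt an unhelpful redesign. Normal agonist-driven IFN-α offers no reassurance, because this readout can conceal the activity.

The comparison should therefore be repeated with an equimolar scramble of IRS661. This is a fully phosphorothioated 20-mer containing the same bases, rearranged to remove the 5′ inhibitory motif without creating CpGs or guanine runs. Vehicle, scramble and antagonist are each tested with medium, delivery reagent and complexed RNA. Because the evidence on these controls is slim, the scramble qualifies only if it neither raises nor lowers either cytokine relative to vehicle, with or without RNA, across independent cultures.

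After subtraction of the unstimulated vehicle baseline, the antagonist-sensitive share is 1 − (IRS661 response / vehicle response). It should guide the redesign only when a second calculation, using the scramble as the reference, agrees.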